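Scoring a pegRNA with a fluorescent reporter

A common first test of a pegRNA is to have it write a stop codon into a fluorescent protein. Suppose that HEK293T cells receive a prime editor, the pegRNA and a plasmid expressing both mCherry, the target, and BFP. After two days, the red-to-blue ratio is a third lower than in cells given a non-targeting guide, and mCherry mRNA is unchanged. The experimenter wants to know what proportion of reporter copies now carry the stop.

The proportion is probably less than a third. A nickase aimed at a reporter can diminish its protein while leaving both sequence and transcript level intact, and a non-targeting guide does not reproduce this effect. Measure it in a matched transfection containing the same pegRNA and Cas9 H840A without reverse transcriptase. Background equals one minus the ratio of this group's normalized signal to the non-targeting signal. Obtain the efficiency itself by deep sequencing DNA collected in parallel, dividing reads with exactly the intended edit by all aligned reads.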